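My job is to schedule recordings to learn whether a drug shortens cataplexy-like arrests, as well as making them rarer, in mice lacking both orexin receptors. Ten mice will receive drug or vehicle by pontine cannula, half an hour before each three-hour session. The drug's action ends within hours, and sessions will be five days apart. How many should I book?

Carryover is the obvious worry, but five days is ample for so brief an action. What bothers me more is that my only baseline comes after an operation and an infusion. A reference that already produces the intended change conceals the treatment's contribution. I remember the Atf4 mouse line in which DNA inserted to allow later gene deletion had already disabled the gene, making deletion look harmless.

If my preparation likewise removes arrests, I'll have almost none to count or time, and might report no effect.

Sparse evidence says that it can: expect a fall of about 95% with pontine vehicle, against essentially none with intraperitoneal saline. At 0.6 arrests per session, large increases would show, but hardly any reduction. Mean duration has a relative standard error near 1/√N, so even 20% precision takes 25 arrests, or about 42 vehicle sessions. I'll book a pilot first, recording before surgery, after recovery and after vehicle, and try habituation in the hope of raising the yield. That measured rate will set the calendar.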